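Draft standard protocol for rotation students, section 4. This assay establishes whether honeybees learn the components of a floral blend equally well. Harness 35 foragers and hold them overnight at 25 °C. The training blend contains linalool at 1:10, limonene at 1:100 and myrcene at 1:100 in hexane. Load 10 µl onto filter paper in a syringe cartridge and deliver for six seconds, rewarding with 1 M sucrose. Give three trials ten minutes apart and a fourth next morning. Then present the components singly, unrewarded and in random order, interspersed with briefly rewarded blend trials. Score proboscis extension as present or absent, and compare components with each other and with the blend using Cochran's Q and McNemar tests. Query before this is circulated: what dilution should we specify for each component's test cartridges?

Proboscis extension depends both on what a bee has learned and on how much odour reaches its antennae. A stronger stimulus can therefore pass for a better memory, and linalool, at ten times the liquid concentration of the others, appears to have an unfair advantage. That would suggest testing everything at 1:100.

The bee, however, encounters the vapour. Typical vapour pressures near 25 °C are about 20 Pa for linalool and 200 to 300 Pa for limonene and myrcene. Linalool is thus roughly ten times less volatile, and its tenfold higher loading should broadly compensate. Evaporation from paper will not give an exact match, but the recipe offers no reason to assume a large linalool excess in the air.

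A balanced stimulus is only part of a useful test, because the score must also be able to register a difference. Extension is either present or absent, so a weak memory and a strong one look identical whenever both are enough to trigger it.

Nothing in the recipe shows at what dilution that happens. It has been found experimentally with such blends, and could not have been calculated, that even weakly learned components can draw about as many responses as the blend at 1:10 and 1:100. Differences emerge at about 1:1000, where the better learned component keeps its response and the others fall away. A small pilot across those three dilutions would show whether this blend behaves the same way.

The protocol should specify 1:1000 in hexane for all three test cartridges, each loaded as 10 µl and delivered for six seconds. That figure rests on a narrow range of odorants, so the pilot should be run before circulation. Because linalool will give the least vapour at a common dilution, separate bees should also be shown to learn each compound alone at 1:1000 and distinguish it from hexane. Otherwise, a failure to detect it could be mistaken for poor learning.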